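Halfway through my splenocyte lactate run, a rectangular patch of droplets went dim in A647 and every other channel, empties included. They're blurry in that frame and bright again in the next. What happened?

Most likely the microscope lost focus for one field at that time point. A rectangular patch is the footprint of a single tile in a stitched image, and defocus makes droplets both blurry and dim in every channel. Since the empties were affected and everything recovered, it wasn't your cells, the lactate chemistry or bleaching, and the rest of the run should be fine.

The usual cause is a brief autofocus miss, such as locking onto the wrong glass surface. Less likely, the stage hadn't settled or the table was bumped, or a bubble passed through the immersion medium if you use one. Open the raw tile and check the Z log. Evenly soft edges with a jump in Z point to autofocus, while smearing in one direction points to movement. If the patch doesn't match the tile boundaries, look for something that briefly crossed the light path.

For this dataset, mark that tile and time point as missing in all channels, and refit from the remaining frames using their real timestamps. Don't rescale it against the empties, because blur affects compact signals such as beadlines differently from whole-droplet fluorescence. Check that tracking kept the same droplet identities across the gap, and that your script hasn't rejected those traces as irregular or read the rebound as secretion. If too few points remain in the linear part of the lactate curve, drop those droplets, which should cost you cell numbers without much bias.

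A single occurrence doesn't call for a repeat. Before the next run, wipe the chamber glass, clamp it flat and let the stage reach temperature. If it recurs, narrow the autofocus search range and add a few hundred milliseconds of settling time, or use a saved focus map if the same position keeps failing. It's also worth having the script flag any tile where the median empty-droplet signal suddenly dips, as that will catch milder episodes you wouldn't notice by eye.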